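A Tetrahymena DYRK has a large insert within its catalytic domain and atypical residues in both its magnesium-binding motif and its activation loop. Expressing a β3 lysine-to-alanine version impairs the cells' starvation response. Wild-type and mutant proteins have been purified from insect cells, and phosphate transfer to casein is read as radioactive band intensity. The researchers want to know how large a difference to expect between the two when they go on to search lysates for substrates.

Under linear conditions, band intensity is S = B + kEt, where B is background, k is specific activity in signal units, E is enzyme amount and t is time. A mock purification estimates B. With E and t matched, subtraction and division leave the retained fraction:

r = (mutant − mock) / (wild type − mock).

The expected background-corrected contrast in a substrate search is about 1/r. Assuming that the lysine mutant retains 1% predicts a hundredfold contrast. In a divergent DYRK, however, it can retain about half, giving only twofold.

The cellular phenotype cannot supply r, because it may also depend on expression and partner binding. A half-active mutant can be strongly dominant negative while much less active ones leave cells unchanged.

It follows that r must be measured for several candidates. Assay the lysine mutant together with activation-loop tyrosine-to-phenylalanine, atypical loop residue and catalytic-aspartate mutants, using replicates and one unsaturated exposure. Select a stable, soluble protein with r near zero.

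The frequency of such tolerance is unknown, and r may vary with substrate, so recheck it on a native target once one is found.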